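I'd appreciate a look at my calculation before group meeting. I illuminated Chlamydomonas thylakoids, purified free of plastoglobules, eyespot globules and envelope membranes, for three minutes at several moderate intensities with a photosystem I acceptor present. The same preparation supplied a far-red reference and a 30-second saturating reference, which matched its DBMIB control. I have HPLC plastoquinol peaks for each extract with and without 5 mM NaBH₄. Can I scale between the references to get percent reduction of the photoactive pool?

Yes, the usual scaling suits this preparation. It becomes misleading in intact Chlamydomonas, where minutes of light can reduce more plastoquinone than a brief saturating reference does, probably through exchange with stores outside the thylakoid membrane. Your purification removed those compartments. With no reservoir to draw on, the three-minute treatments and the references act on the same pool, and the DBMIB match supports its saturation.

For each extract, divide the untreated plastoquinol peak by the borohydride-treated peak to obtain F, correcting for any difference in dilution. Call the far-red result F_ox and the saturating result F_red. Then calculate 100 × (F − F_ox)/(F_red − F_ox), and read it as percent reduction of the photoactive pool in your membranes.

For the meeting, plot that percentage against intensity, with error bars that include the uncertainty of both references. Put the F values and reference values in a small table, along with the lamp spectrum and exposure time. Make fresh references for each new membrane preparation, and go ahead with the calculation as planned.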